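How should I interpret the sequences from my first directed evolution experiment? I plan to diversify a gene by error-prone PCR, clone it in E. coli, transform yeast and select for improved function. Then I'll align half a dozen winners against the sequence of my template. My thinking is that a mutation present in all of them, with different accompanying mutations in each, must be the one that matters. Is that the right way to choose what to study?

That pattern can also come from a mutation that was already in most of the library. Different accompanying mutations don't rule this out, and the shared change may have a negligible effect compared with some of them.

If a neutral mutation starts at frequency f, the probability that all k independent winners have it is f^k. For six winners and a starting frequency of 90%, that is roughly 50%. You therefore need to know where the mutation started, and aligning against the template cannot establish that. The problem is known from one template mutagenized with GeneMorph II, and its wider reach is unsettled, but checking takes only a few reads.

**Save part of the pool you actually select from, and sequence about four random unselected clones.** Then decide as follows.

- If they carry the shared mutation, it is probably background. Examine the differences between winners first. To choose among these, which can also be passengers, try distinct substitutions that cluster in one part of the protein and make a similar chemical change.
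- If none carries it, it is still a candidate, though a claim of enrichment needs more clones. A sample of n detects a variant with probability 1 − (1 − f)^n. Four clones will catch one at 50% frequency 94% of the time, and one at 20% only 59% of the time.
- If you can't sequence unselected clones, consider its effect unknown until you have tested it by itself.
- If you already have starting frequencies for that pool, skip the extra clones. Counting recurrences is reasonable for mutations known to have started rare.

Finally, put each mutation you want to credit, shared or otherwise, alone into a sequence-verified parent and compare the two. Background isn't always neutral, so when an unshared candidate fails, repeat the comparison in a parent containing the shared change. Choose for further study the mutations that improve on their matching parent.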